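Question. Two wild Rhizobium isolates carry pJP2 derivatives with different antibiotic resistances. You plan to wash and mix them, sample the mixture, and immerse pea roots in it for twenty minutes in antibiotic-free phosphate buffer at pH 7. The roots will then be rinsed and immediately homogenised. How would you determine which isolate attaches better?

Model answer. The strains are recognised by something they could shed, which matters whenever a population multiplies before being counted. Unburdened descendants can then take over, much as dividing T cells with silent HIV copies probably outgrow those expressing viral genes. Some wild rhizobia lose even par-stabilised plasmids over generations on roots, and so look uncompetitive on selective plates.

That requires cell division, however. Rhizobia take hours to double, and twenty minutes in buffer allows no appreciable turnover. Any cells already lacking a plasmid go uncounted in both input and output.

Ordinary selective plating is therefore suitable. Dilute the starting mixture and each root homogenate, and spread them on each antibiotic separately. Divide the ratio of the two strains on roots by their ratio in the mixture. A value consistently above one across replicate roots means that the strain in the numerator attaches better.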